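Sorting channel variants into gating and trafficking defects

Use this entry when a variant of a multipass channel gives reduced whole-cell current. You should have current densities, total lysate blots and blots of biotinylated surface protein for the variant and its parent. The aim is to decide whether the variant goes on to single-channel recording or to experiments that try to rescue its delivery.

1. Establish that the exact construct can be labeled before interpreting any surface band. Sulfo-NHS reagents need accessible amines, so poor labeling can masquerade as failed trafficking despite clean loading controls. Look in a predicted structure for extracellular lysines that are exposed, clear of the membrane, free of salt bridges and undisturbed by the variant. Require a known surface-localized version to label well above an ER-retained one. If both checks pass, use the blots.
2. Otherwise, image mCherry fusions with EGFP-CAAX, because this readout needs no lysines. Include both controls, select cells blind and fix the confocal settings and threshold rules.
3. Divide marker intensity in double-positive pixels by total above-threshold marker intensity for each cell. Average over independent transfections, since cells vary widely.
4. Verify with plasma membrane fractions normalized to Na/K-ATPase. Other organelles carry over, so check an ER marker and the retained control.
5. Send variants with clearly reduced delivery for rescue, and those with preserved delivery for recording. Leave small differences unclassified, because imaging is validated only for large ones. Keep accessory subunits constant, as they can change current without changing surface levels.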